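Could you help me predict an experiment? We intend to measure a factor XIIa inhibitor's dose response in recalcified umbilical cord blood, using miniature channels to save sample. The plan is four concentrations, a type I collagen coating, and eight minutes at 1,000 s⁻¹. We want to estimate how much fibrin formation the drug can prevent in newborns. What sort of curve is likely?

You are trying to measure a loss from a process that may scarcely be running. Low demand compresses the difference between intact and impaired machinery. Cell biologists meet this in yeast that store fat solely as steryl esters: droplets are so sparse at 30°C that deleting the assembly protein seipin does little, until warmer growth increases their number and uncovers the fault.

Your fibrin corresponds to those droplets, and the drug to the deletion. If cord blood clots as sluggishly on collagen as donor blood generally does, I suspect that you'll get a shallow curve and underrate the drug.

The useful stimulus here is surface-bound tissue factor (TF). Despite its reputation for bypassing factor XIIa, it can increase the fibrin that an inhibitor removes. That finding isn't consistent between laboratories, and newborn coagulation differs, so check it before spending samples on four doses. Run collagen with and without a TF overlay, starting at 500 pM and aiming for vehicle fibrin mainly after minute four. On each, compare vehicle with corn trypsin inhibitor, added at collection at 40 µg/mL. If that blocker does nothing, readjust TF. Once it works, build your primary curve on collagen/TF, using absolute coverage.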